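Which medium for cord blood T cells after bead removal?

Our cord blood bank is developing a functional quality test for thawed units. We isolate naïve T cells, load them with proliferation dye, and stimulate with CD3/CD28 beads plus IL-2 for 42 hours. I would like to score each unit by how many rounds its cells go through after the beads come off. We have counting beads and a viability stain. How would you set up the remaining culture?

I would pilot complete medium with three additions: MQ1-17H12 anti-IL-2 at 5 µg/mL, basiliximab at 1 µg/mL to cover CD25, and human IL-2 at 31.6 U/mL.

The last ingredient looks like a mistake, but keep it in. Plain medium lets each unit's own IL-2 influence its score. Antibodies alone fix that at the cost of starving the cells you need on the final days. In naïve human T cells under both blockers, this much IL-2 improves survival without lengthening the burst, even though the antibodies cannot mop it all up.

Wash twice, take a baseline, then collect absolute live counts per peak on days one through four. For peak i, with undivided cells as zero, compute C_i = count/2^i. Your score is the largest daily Σ(i × C_i)/ΣC_i.

The amounts trace back to a single lab, and I would not assume they transfer to thawed cord cells. Split your pilot among the full mixture, antibodies only, and plain medium. Against antibodies only, you want higher late ΣC_i, similar Myc decay, and the same mean while both remain countable. Titrate IL-2 down if it adds divisions.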